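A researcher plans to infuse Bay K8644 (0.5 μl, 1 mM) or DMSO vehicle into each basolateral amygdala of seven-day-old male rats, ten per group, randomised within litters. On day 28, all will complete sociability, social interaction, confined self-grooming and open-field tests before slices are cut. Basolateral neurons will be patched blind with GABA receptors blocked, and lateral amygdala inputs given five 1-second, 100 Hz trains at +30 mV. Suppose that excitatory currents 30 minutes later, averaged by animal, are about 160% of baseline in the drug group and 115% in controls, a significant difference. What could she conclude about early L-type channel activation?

One thing to consider is whether the behavioural tests prime the amygdala, since novelty and stress can shift the threshold for potentiation. Both groups go through the same tests, though, so testing alone cannot explain the gap. The drug would have to create a latent change that appears only after these brief, mild experiences, and that would need to account for most of a 45-point difference. This seems unlikely, and it would still be a lasting effect of treatment. An untested cohort matters only if she wants to claim the same result in naive animals.

Injection injury and DMSO are covered by the vehicle group, and residual drug acting in the slice three weeks later is implausible. With GABA receptors blocked, a difference in inhibition during induction is also a poor explanation.

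She can reasonably conclude that activating L-type channels with Bay K8644 in the basolateral amygdala region on day 7 is sufficient to enhance long-term potentiation at lateral-to-basolateral synapses on day 28 in male rats, measured 30 minutes after induction. That supports a lasting change in excitatory plasticity. It does not yet show that day 7 is a uniquely sensitive period, or that the enhanced potentiation causes any behavioural differences.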